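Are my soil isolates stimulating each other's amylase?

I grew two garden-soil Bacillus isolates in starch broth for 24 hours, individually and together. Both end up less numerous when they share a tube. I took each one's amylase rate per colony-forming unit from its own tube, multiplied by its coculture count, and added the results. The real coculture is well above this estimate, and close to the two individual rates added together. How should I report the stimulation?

Accepted answer: You may have no stimulation to report. Amylase accumulation can saturate, so a strain can lose many cells and still leave nearly the same activity. Your calculation assumes that activity falls in step with the count. Matching the plain sum is just what two strains remaining on their plateaus would do.

To find out, first check that mixed supernatants give additive rates after accounting for dilution. Then grow each isolate by itself to a spread of final densities, from below its coculture count up to its usual one. Keep the starting starch and 24-hour harvest unchanged.

Fit both a line through the origin and V(n) = un/(K + n), where u is maximum activity and K is the density giving half of it. Using the better-supported fits, add the values at coculture counts (P) and at monoculture counts (S). Keep your measured sum as a check on S.

Report P − S as the effect of losing cells and observed minus P as apparent secretion change, including counting and fitting uncertainty. Only a clear excess over P would support stimulation.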